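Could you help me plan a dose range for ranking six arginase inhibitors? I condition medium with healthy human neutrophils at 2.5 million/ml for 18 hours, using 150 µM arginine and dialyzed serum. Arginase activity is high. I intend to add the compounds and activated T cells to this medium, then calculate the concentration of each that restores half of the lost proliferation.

Establish suppression before titrating, because your 18-hour medium will probably stimulate, leaving nothing to restore. Neutrophils release a small stimulatory factor within minutes, whereas even abundant arginase needs about 48 to 72 hours of conditioning to prevail.

Compare 30-minute, 24-, 48- and 72-hour harvests, with and without 1 mM nor-NOHA throughout. Choose a time when uninhibited medium has little arginine and holds proliferation well below the activated control. Then titrate your compounds from the start of conditioning. Fit toward the fully inhibited plateau, which should exceed that control.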